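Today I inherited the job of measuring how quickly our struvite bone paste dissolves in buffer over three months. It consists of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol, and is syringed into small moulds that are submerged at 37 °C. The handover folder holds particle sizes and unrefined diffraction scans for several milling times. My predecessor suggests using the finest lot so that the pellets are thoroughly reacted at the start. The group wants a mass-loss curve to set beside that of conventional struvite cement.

That curve will describe struvite only if my pellets contain it, and the finest lot might give almost none. Water has to replace glycerol here. Fines probably slow its entry through narrower pores and a rapidly hardened skin, favouring dittarmite, with one crystal water, over struvite, with six. I cannot expect extra conversion in return, or count on small moulds to protect me.

First, I will make coarse powder by sieving crushed material below 355 µm and dry-milling for roughly an hour. Laser diffraction in isopropanol should confirm a median near 13 µm.

Second, if injection or cohesion is poor, I will swap about a quarter for 3–4 µm powder, separately wet-milled in ethanol and dried. Such a mixture can flow more easily than either grade alone.

Third, I will hold salt at 20% of powder mass and the powder-to-liquid ratio at 2.95 g/mL, then measure plateau force in our syringe. Complete extrusion tells me little, since every candidate may manage it. I will take the fewest fines that work.

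Fourth, I need Rietveld fractions of struvite, dittmarite, newberyite and Mg3(PO4)2 on days three and seven. Extra soaking may add struvite yet leave dittmarite behind.

Fifth, I will divide those weight fractions by 245.4, 155.3, 174.3 and 262.9 g/mol respectively. Magnesium conversion is P/(P + 3R), where P sums the moles of the three products and R is moles of residual powder. Raw percentages would mislead me because bound water dilutes the residue.

Sixth, I will recheck force and phases in stored paste, which can stiffen severalfold within weeks and later form dittarmite. Dry ingredients and moisture-tight packaging may help.

This guidance rests on one recipe, with an inferred mechanism and nothing coarser than 13 µm tested. Milling also alters crystallinity. Refining the inherited scans will show whether our material follows the trend. I will report starting composition with the curve, without assuming that more struvite means better performance in bone.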